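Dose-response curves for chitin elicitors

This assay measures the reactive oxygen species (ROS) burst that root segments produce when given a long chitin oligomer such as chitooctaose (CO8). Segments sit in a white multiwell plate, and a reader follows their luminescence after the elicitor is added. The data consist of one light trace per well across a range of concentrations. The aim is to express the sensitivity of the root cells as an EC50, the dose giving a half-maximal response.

Fitting against the pipetted dose alone can understate sensitivity, because root chitinases cut CO8 into weaker elicitors. With Medicago, expect to lose about half within 10 minutes. The rate depends on species, tissue amount and volume.

1. Leave 5 mm segments overnight in 200 µL water per well so that wound responses subside.
2. Exchange the water for 1 mM acetazolamide and wait 30 minutes to inhibit chitinases, which washing may leave behind. Check that it is fully dissolved, aiming for 0.1% DMSO. Give a parallel set matching solvent.
3. Replace with 200 µL of CO8, 10 µg/mL horseradish peroxidase and 20 µM luminol (or 0.5 mM L-012). **Include 1 mM acetazolamide again in the pretreated wells.** This is the essential step, since living tissue can keep releasing enzymes. Slower loss strengthens the burst.
4. Read at once, because the burst comes early, and continue for about 40 minutes.
5. Run both sets from about 0.1 nM to 10 µM, adjusting to capture both plateaus. Subtract each set's own no-CO8 blank, as backgrounds may differ.
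6. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with slope h and separate tops. Report both EC50 values, since the size of the ROS shift is not established. Incomplete protection makes even the inhibited value apparent.
7. Follow CO8 in timed samples from both sets by MALDI-TOF with a 2,5-dihydroxybenzoic acid matrix to confirm protection. Include the stock to reveal any shorter oligomers already present.
8. Match pH, and check whether acetazolamide alters flg22 responses or tissue-free peroxide luminescence. It also inhibits carbonic anhydrases, so extra light could have other causes.

Skip inhibition when you want the root's natural response including degradation, or when sampling shows negligible loss.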